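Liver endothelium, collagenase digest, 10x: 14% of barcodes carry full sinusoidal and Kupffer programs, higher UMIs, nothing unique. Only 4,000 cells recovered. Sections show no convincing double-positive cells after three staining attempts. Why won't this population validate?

These are most likely endothelial cells and Kupffer cells that stayed attached through the digest. Two complete programs, higher UMIs and nothing unique is the signature of doublets, which explains your sections. Random co-encapsulation gives only about 3% at 4,000 cells, but Kupffer cells sit directly on sinusoidal endothelium and often come off with it. A related possibility is Kupffer cells carrying endothelial fragments or engulfed RNA, though that usually gives a more lopsided profile.

I'd stop staining sections and do this:

1. In the existing data, average the mean normalized sinusoidal and Kupffer profiles into a synthetic doublet. If your cluster matches it closely (a correlation of about 0.99 is a rough guide) and better than either parent alone, label these barcodes as putative doublets and exclude them manually, because callers assuming 3% will miss many.
2. Stain a fresh digest for CD31 or CD146, F4/80 or TIM4, and DNA. Examine the double positives by imaging cytometry, or sort them onto a slide. Two nucleated cells mean a pair, while one macrophage with endothelial patches means fragments.
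3. For the next run, improve the perfusion digest, wash with about 2 mM EDTA, filter, and sort singlets that are negative for CD45 and F4/80, since attached pairs can pass a singlet gate alone. Set the CD45 gate to remove bright cells, as sinusoidal cells can be dim. Wash out the EDTA before loading.

If they persist, use single-nucleus RNA-seq, where the population should fall to the background doublet rate.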